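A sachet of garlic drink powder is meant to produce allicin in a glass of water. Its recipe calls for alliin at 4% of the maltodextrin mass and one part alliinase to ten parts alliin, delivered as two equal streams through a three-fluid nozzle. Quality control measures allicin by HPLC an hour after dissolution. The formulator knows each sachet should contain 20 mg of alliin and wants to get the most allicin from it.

Allicin measured after dissolution comes essentially from alliin that escaped conversion in the dryer. With ample enzyme, each sachet therefore yields at most 0.46 × 20 × (1 − f) mg, where f is the fraction consumed early. Protecting the enzyme further gains little, so the task is to minimize f.

Droplets harden from the outside, and mobile alliin presumably diffuses inward. Alliinase placed centrally for safety thus gets both substrate and the longest working time, cutting yield by over a fifth. Hence alliin belongs in the inner stream and alliinase in the outer. The diffusion is unobserved, but reversing the streams checks the penalty.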